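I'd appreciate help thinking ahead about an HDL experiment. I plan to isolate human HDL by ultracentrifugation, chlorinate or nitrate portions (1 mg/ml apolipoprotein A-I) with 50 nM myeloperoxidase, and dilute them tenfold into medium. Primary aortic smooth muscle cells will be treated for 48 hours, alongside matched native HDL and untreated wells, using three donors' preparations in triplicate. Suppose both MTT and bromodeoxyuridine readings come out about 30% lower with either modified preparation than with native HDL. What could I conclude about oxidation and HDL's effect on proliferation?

You could conclude that HDL oxidised by myeloperoxidase, under either chlorinating or nitrating conditions, supports less smooth muscle cell proliferation than native HDL, with readings about 30% lower at this dose and time.

The two assays strengthen each other. MTT reflects cell number and metabolic activity, while bromodeoxyuridine reports DNA synthesis, so their agreement makes a purely metabolic effect unlikely. Comparing each modified preparation with its own native HDL also accounts for differences between donors.

Some myeloperoxidase will travel into the wells with the HDL, but after dilution it will be only 5 nM. That is roughly 0.7 μg/ml against 100 μg/ml of apolipoprotein A-I, or about one enzyme molecule per 700. To do much at that level it would need a continuing supply of hydrogen peroxide. The peroxide from the reaction should be largely spent, the cells release little, and the medium is rich in amino acids and other scavengers. Carried-over enzyme is therefore an unlikely explanation for a 30% fall.

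Your untreated wells will tell you how to describe the change. If native HDL raises proliferation and the modified preparations sit near the untreated level, oxidation has removed a stimulatory effect. If they fall between native and untreated, it has weakened that effect. If they fall below untreated, the oxidised HDL is itself inhibitory. Similar results for the two preparations would mean that both treatments impair HDL, though they could do so through shared damage, such as methionine oxidation.

For the analysis, average the triplicates and treat the three donors as your independent replicates, showing each donor's modified-to-native ratio with the mean and confidence interval. If the donors agree, report that myeloperoxidase oxidation reduces proliferation by about 30% relative to native HDL at 100 μg/ml over 48 hours.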